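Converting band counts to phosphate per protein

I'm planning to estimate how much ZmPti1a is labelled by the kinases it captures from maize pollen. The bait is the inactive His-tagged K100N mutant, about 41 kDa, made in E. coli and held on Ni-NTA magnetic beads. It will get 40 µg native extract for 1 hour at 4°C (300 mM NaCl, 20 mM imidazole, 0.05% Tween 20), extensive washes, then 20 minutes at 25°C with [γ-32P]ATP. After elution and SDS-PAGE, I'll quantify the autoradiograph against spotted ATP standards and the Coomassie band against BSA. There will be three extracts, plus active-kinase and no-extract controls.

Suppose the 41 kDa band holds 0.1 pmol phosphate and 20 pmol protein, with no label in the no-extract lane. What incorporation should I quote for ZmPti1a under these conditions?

The label starts in ATP and can remain there, be released as free phosphate, or be transferred to protein. Electrophoresis separates the first two from the band, along with labelled proteins of other sizes. The blank no-extract lane excludes appreciable labelling by residual K100N activity or bacterial contaminants alone.

A pollen protein could nevertheless stick to the beads, become labelled and run at 41 kDa, which that lane would not reveal. At one phosphate per molecule, about 4 ng would explain the signal, too little to notice beneath roughly 820 ng of bait. However, it would have to survive binding in salt, imidazole and detergent, withstand extensive washing, match the bait's size and become heavily labelled while a roughly 200-fold excess of bait was largely ignored. That is possible, but the bait is the likelier acceptor. Empty beads incubated with extract would check direct sticking if the assignment were challenged.

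Some bait will remain on the beads or be lost during loading, but phosphate and protein are measured in the same band, so those losses largely cancel. Phosphoserine and phosphothreonine survive ordinary SDS-PAGE and acidic staining well, and anything removed by captured phosphatases is properly excluded from net incorporation. ATP standards from the reaction mix, exposed alongside the gel, account for specific activity and decay. Different Coomassie responses for BSA and ZmPti1a could shift the ratio by roughly tens of percent, which limits precision without changing its scale.

The value to quote is 0.1/20, or about 0.005 mol phosphate per mol ZmPti1a K100N (5 mmol/mol), after 20 minutes at 25°C with the kinases captured from 40 µg of extract. That corresponds to about 0.5% of molecules if each labelled molecule carries one phosphate. It describes net new incorporation in this assay, and should not be presented as maximal stoichiometry or occupancy in pollen.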